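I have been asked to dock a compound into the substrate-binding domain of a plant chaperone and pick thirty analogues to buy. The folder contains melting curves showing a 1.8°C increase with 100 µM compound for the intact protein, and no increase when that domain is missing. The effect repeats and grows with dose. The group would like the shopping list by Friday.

My whole list depends on there being a site in that domain, and docking will produce poses either way. A detergent could give this small shift and lose it on truncation. Repeatability and dose dependence do not reassure me, since nonspecific binding has both.

I will first request replicate melts of both constructs with 100 µM CHAPS beside compound and vehicle, all in the same buffer and DMSO. I cannot borrow a background value. Reports disagree, and detergents push melting points down as well as up, so I need to see which way our chaperone moves, and how far.

I also need a surface plasmon resonance series, halving from 200 µM if soluble, with a known ligand to show that the protein works. I want a plateau at a plausible binding ratio, checked by calorimetry.

If those results support the truncation, I will dock. If the compound tracks CHAPS and its response keeps climbing, I will report no evidence of a specific site over that range and advise holding the order.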